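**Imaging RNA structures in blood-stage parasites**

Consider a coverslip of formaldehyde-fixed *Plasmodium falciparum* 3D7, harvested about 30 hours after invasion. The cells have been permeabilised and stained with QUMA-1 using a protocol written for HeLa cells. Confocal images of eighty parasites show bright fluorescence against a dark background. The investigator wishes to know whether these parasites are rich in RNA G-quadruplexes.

First establish the source of the fluorescence. Incubate parallel coverslips with buffer, DNase (about 0.12 U/µl), or RNases A and T1 for one hour at 37°C, then stain and compare them. Only signal that RNase removes and DNase spares indicates candidate RNA quadruplexes. The dye's RNA selectivity in human cells does not appear to extend to this parasite, where much of the staining is nuclear and DNase-sensitive. Total brightness therefore exaggerates the RNA component. Evidence on the size of this error is sparse, so assess it in each preparation.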